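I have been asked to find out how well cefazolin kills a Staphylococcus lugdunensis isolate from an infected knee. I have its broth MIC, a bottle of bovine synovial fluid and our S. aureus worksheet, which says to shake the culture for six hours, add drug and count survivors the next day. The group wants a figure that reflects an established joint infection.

Survivor counts like these come from aggregates that keep growing until dosing, so my schedule picks the size I test. Shaken from 10^5 CFU/ml, S. aureus reaches 5–30 µm in about six hours and clumps visibly by about nine. Infected joints can hold either form, and killing may differ between them. S. lugdunensis may stay smaller, and labs' results are mixed, so I need my own check. I will image SYTO 9-stained pilots before, at and after six hours, then dose separate cultures at the microscopic stage and, if it comes, the visible stage.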